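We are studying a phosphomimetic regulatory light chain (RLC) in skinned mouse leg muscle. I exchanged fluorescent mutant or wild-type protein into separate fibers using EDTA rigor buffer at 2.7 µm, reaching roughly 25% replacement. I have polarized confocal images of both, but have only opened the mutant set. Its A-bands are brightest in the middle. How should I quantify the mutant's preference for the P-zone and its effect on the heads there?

Open the wild-type images first, because I would expect the same bright middle. In rigor, incoming RLC incorporates best where thin filaments are absent. Easier entry seems to outweigh any loosening of RLC on strained cross-bridges. The pattern is not consistent across labs, which makes your own control essential.

Subtract your thin-filament length from half the exchange sarcomere length. With 1.1 µm filaments, overlap starts 0.25 µm from the M-line, so the P-zone was largely exposed.

For each construct, fit total intensity with separate P-, C- and D-zone densities (ρ), convolved with your measured point spread function (PSF). Begin with 10% nonspecific binding. Also fit a uniform model, since blur itself dims the ends. Only enrichment beyond wild type, at matched length and replacement, would suggest a preference caused by the mutation.

For head conformation, derive the order parameter P2 from the four polarization channels. Fit zonal values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution, and compare the constructs zone by zone.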